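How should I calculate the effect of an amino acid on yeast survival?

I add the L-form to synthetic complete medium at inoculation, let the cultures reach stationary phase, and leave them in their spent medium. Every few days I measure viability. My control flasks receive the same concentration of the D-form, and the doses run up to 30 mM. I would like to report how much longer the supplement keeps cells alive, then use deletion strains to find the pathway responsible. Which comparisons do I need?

Best answer: Most people subtract the D-form lifespan from the L-form lifespan, but that understates the benefit whenever the D-form also improves survival. Serine can behave this way. In synthetic complete medium with 2% glucose, expect D-serine to resemble no supplement at 5 mM, but to fall between untreated and L-serine cultures at 10–30 mM.

1. Add untreated flasks, and run both isomers alongside them at 5, 10, 20 and 30 mM in independent replicate cultures. This matters more than anything else below.

2. At each dose, calculate three differences in mean lifespan, with confidence intervals. L minus untreated is the total benefit. D minus untreated tells you whether your control is active. L minus D is the stereospecific advantage.

3. Check whether the D-form lets a biosynthesis mutant grow in dropout medium. Failure means only that it cannot replace the nutrient. D-serine fails at concentrations that prolong survival.

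4. Measure medium pH and acetic acid separately, since one can change without the other. A negative result here cannot clear your control either, because 10 mM D-serine can extend lifespan without shifting pH.

5. Test your deletions at a dose where only the L-form works, then repeat higher up. For serine, try SHM1, SHM2, MTD1 and FSF1. Losing FSF1 blocks the benefit at 5 mM yet leaves strong extension at 30 mM, so the top dose alone would mislead you.

6. Compare every mutant with its own untreated cultures, as some already live longer, and confirm that glucose restriction can still extend its lifespan.

The evidence for D-serine is limited to one auxotrophic strain in one medium, and its mechanism is unknown. Use the dose series to find the threshold for your own strain and amino acid, and include an osmolarity-matched control to assess osmotic effects.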